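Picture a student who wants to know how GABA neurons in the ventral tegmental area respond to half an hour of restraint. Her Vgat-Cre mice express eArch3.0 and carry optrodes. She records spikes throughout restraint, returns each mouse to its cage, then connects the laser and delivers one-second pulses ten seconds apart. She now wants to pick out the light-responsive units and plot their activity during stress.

A snap judgment would throw out perfectly good recordings. You hear Arch, these neurons and half an hour, and you conclude that the inhibition must have worn off. That concern belongs to continuous illumination, under which eArch3.0 can lose its grip in less than a minute. If she needed firing held down throughout restraint, we would recommend eNpHR3.0 at roughly 10 mW.

But look at when she connects the laser. Restraint is already over, and each exposure lasts a second. She needs only a momentary response to label a cell, and Arch is well suited to that.

So she proceeds in the ordinary way. For each unit, she calculates the firing decrease from light-off to light-on bins, shuffles the bin labels many times, and accepts the unit if its real decrease exceeds 95% of the shuffled differences. Reports on opsin performance are not uniform across laboratories, so inspect the pulse-aligned rasters whenever you do this yourselves. Then she plots the accepted units' firing across restraint, exactly as she intended.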